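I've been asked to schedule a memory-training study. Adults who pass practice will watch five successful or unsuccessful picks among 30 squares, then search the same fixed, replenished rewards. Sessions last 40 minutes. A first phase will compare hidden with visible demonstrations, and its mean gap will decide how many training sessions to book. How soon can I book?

Everything hangs on a pooled number, and pooling lets an unchanged majority mute a changed minority. A drug releasing carbon monoxide can work without visibly raising tissue levels, probably because the gas already there obscures it. My steady participants would be that background. A few people's large losses would resemble everybody's small lapses, and I'd book training for the wrong problem.

For unknown reasons, hiding can turn some adults into exact copiers, who repeat failures despite understanding the practice. They haven't lost the locations. I'll book only after classifying everyone, counting as copiers those who duplicate at least half the imperfect demonstrations. I'll check how much of the gap remains without them, and test their recall of locations and outcomes separately before assuming that they need training.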